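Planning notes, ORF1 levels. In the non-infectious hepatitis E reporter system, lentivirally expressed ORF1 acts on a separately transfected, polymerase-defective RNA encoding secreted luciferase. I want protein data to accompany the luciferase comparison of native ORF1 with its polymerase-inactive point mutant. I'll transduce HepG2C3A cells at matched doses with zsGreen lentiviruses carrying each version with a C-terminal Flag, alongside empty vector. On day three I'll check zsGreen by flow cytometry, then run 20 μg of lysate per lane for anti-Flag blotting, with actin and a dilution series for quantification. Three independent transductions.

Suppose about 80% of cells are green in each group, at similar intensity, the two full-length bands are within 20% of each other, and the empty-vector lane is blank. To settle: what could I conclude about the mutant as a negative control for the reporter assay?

What I need this blot to tell me is whether the mutant could give low luciferase simply because there is less of it. Similar green fractions and intensities indicate matched delivery, the blank lane identifies the bands as tagged ORF1, and the dilution series lets me check that I am measuring within the linear range.

I do wonder about the Flag, because the polymerase domain lies at the C-terminal end of ORF1 and a tag there could impair it. But I am measuring abundance, and both versions carry the same small tag. If the reporter assay uses untagged proteins, the tag would mislead me only by hiding a large stability difference between them, for instance by selectively rescuing an unstable mutant. That seems unlikely for eight residues and a catalytic point substitution, which usually leaves the fold intact. If the reporter assay uses these tagged constructs, a strong native signal would itself show that the tag is tolerated.

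Could the remaining difference in level matter? A shortfall of up to 20% might trim luciferase modestly, but it would take an implausibly steep dependence on ORF1 to turn that into a fall to background. The reporter RNA's own polymerase is defective, and any luciferase from the input RNA should be common to all groups, with empty vector defining that baseline.

So I would conclude that the mutant is a suitable, expression-matched negative control: it is delivered equally well and accumulates as full-length protein at about the native level on day three. If native ORF1 raises luciferase under these conditions while the mutant stays near empty vector, I can reasonably attribute the difference to lost polymerase activity rather than to poor transduction or protein instability.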